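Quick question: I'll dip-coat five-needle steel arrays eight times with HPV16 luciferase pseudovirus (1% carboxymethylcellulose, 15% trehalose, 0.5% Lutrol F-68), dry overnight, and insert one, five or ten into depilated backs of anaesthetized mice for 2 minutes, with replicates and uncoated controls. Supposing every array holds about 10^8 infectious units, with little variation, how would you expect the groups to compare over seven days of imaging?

Coated steel microneedles were developed largely with soluble compounds, proteins and vaccines. The method relies on a film that dissolves promptly and a cargo that tolerates drying. A pseudovirus must also remain able to enter cells and deliver its plasmid.

Incomplete release in two minutes is the first concern. Dissolution is governed mainly by the matrix, which here is thin, mostly trehalose and readily wetted by tissue fluid. Particles of about 55 nm diffuse more slowly than proteins, but need only be left in the puncture. Some will remain on the steel, yet even a pessimistic 10% release would deposit roughly 10^7 units per array. Erasing the signal would take near-total retention, and a similar fractional loss from every array preserves the ranking. Eluting used arrays would quantify it.

The second concern is whether this cargo can function in skin. The non-enveloped capsid is fairly robust, trehalose protects it, and the stated load is already in infectious units. HPV needs exposed basement membrane and dividing cells, and the punctures provide both access and a repair response. Each additional array opens fresh sites, so local saturation should not flatten the comparison.

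Total flux should therefore rank ten arrays above five above one, with uncoated controls at background. The increase should be roughly proportional, although five and ten may overlap because insertion varies. Signal should be localized to the insertion sites, emerge at about one to two days, probably peak around days two to four, and then wane towards day seven as transduced keratinocytes turn over and the non-replicating plasmid is lost.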